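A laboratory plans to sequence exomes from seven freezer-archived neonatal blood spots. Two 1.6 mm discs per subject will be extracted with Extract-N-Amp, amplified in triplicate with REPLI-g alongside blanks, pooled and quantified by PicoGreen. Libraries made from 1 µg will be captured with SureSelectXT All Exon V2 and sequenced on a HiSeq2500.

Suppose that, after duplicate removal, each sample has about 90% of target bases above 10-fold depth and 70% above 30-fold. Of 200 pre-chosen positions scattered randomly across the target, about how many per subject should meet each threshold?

REPLI-g copies the small amount of DNA in a blood spot by multiple displacement amplification, and capture then enriches the exons. Both steps favour some regions over others, so depth varies along the target. The percentage of bases above a given depth is also the probability that a randomly chosen target position exceeds it.

A 1.6 mm disc has a quarter of the area of a 3.2 mm disc, and less template could make amplification more uneven. However, the stated coverage was measured after amplification, sequencing and duplicate removal, so it already includes any such effect and needs no further discount.

For each subject, **about 180 positions should exceed 10-fold depth** (200 × 0.90), and **about 140 should exceed 30-fold** (200 × 0.70), with those 140 being among the 180. Binomial sampling gives standard deviations of roughly 4 and 6.5 positions, so counts of about 172–188 and 127–153, respectively, would be unsurprising.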